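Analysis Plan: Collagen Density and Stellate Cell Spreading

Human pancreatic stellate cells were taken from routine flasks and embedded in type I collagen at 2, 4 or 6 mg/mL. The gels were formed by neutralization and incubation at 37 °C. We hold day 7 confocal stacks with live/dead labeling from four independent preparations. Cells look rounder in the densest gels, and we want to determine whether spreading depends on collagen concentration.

Compare cell shape across collagen concentrations directly, using the cultures already imaged. Segment the live cells, calculate projected circularity as 4π × area / perimeter², and record process length. Average within each gel and then within each preparation and concentration. Fit concentration as the predictor with preparation as a blocking factor, and report differences with confidence intervals. Give the live fraction alongside as routine quality control.

Roundness would need a different reading had the matrix been cured with LAP and 405 nm light. Together these can kill stellate cells, probably by generating radicals, leaving round bodies that resemble confined cells. That situation calls for a two-hour preincubation with 5 mM N-acetylcysteine, followed by washout. Our collagen assembled through a change in pH and temperature, so this source of injury is absent. Neither pretreatment nor light exposure controls are warranted.

If circularity among live cells rises with concentration, we will conclude that denser collagen limits spreading. We will not assign the effect specifically to stiffness, because pore size and ligand density also change.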